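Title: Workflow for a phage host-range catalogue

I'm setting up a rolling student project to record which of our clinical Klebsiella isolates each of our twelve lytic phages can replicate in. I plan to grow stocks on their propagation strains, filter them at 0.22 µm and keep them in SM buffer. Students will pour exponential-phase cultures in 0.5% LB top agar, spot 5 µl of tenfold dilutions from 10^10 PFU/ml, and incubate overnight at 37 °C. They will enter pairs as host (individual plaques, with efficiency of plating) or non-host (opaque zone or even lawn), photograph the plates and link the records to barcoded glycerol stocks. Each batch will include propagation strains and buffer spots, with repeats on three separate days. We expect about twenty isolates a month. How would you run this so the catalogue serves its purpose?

Your strongest spot delivers about 5 × 10^7 phage onto a patch holding very roughly 10^5 to 10^6 bacteria. At tens to hundreds of particles per cell, phage can kill without replicating, and capsule depolymerase in the lysate can thin the lawn. Neither should produce false hosts, because both effects fade on dilution and you require individual plaques. The series just needs to reach single particles, at around eight tenfold steps.

Stock decay would show on the propagation strains in each batch, so that risk is covered. Twenty isolates, twelve phages and three days make 720 dilution series a month, which is manageable with multichannel spotting.

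The negative category is less secure. A visible plaque needs several rounds of infection before the lawn stops growing, and Klebsiella at 37 °C reaches that point within hours. A phage that adsorbs slowly or releases few progeny can replicate yet lose this race, leaving tiny plaques that mucoid growth obscures. In the concentrated spots, it may kill most cells, only for capsule-deficient survivors to refill the area overnight. With doubling times of roughly half an hour, a thousandfold recovery takes about five hours. An opaque zone could therefore reflect either real replication or merely enzyme action or abortive infection. Repeating on three days would reproduce the ambiguity, and photographs would not resolve it. An even lawn under the strongest spot is much better evidence against useful replication.

I would keep the workflow with one change: enter any zone without individual plaques, whether opaque or clear, as unresolved until it has had a liquid amplification test. Infect at low multiplicity and titre on the propagation strain at the start and after several hours, alongside phage without bacteria. A rise of roughly tenfold or more would support host status. I am confident in your positive calls, and moderately confident that without this step the catalogue risks excluding some real hosts, though I cannot predict how many.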